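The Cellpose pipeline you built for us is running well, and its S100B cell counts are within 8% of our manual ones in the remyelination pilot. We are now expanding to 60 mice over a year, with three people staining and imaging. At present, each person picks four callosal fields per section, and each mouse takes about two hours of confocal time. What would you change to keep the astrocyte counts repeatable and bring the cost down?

First check what S100B misses, since manual counts miss the same cells. It covers the demyelinating midline well but can miss roughly a third of lateral callosal astrocytes. Coverage during remyelination is uncertain, so co-stain spare sections from each group for S100B, GFAP, SOX10 and DAPI. If many SOX10-negative astrocytes have only GFAP, or that share varies between groups, use GFAP or locally validated ALDH1L1. GFAP needs revalidated scoring around DAPI nuclei and rises with reactivity, so confirm differences with a second marker.

Next, stop choosing fields by eye. Three people will choose differently, especially in patchy lesions, and that can easily outweigh an 8% counting error. Take four or five sections at fixed atlas levels, outline midline and lateral callosum separately on DAPI using written boundaries, and either tile each or sample a grid with a random start. Report marker-positive cells per area for each alongside callosal area, since swelling changes density, and treat the mouse as the unit.

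To cut cost, try a slide scanner or motorized widefield at 10x or 20x. Image six to eight pilot mice both ways, including heavily demyelinated ones, and switch if the counts and group difference agree. Cellpose may need retraining. If the sections are too thick or crowded, or you need 3D GFAP scoring, stay on the confocal with saved positions, 20x and fewer planes. Getting to 30 minutes per mouse would save 90 hours. Subsampling your pilot data will show how few fields you can get away with.

Before scaling up, check that the 8% error is similar across groups, because merged reactive cells could cause undercounting in lesions alone. S100B also labels some oligodendrocyte lineage cells, which matters during remyelination. If you keep it, add SOX10 and exclude double-positive cells, or at least measure that fraction at each time point.

For staining, reserve one antibody lot, hold fixation time constant, and balance groups across batches and people, with slides coded. Include a section from the same reference tissue in every run, and check illumination monthly with a fluorescent slide. Have all three people process adjacent sections from the same few mice first, so that you find differences while they are cheap to fix.

Finally, freeze the Cellpose version, model and settings once validated. Hand-count about 5% of images blind as you go, and investigate any batch that drifts beyond a preset limit, such as 10 to 15%. Keep the raw images, so that if you retrain, you can rerun every mouse with the same model.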